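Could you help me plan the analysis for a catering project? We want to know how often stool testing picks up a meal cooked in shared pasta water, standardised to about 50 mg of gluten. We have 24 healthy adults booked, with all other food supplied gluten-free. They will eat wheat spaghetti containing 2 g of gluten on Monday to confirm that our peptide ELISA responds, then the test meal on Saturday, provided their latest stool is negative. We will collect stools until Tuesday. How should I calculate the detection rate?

Most people would take the negative stool as a clean baseline and count every later positive towards Saturday's meal. That can inflate the rate. Peptides from Monday's spaghetti can resurface after several negative days, a week or more later, at much the same concentrations as your test meal would produce. Your present schedule cannot separate the two.

1. Reverse the order, which matters more than anything else here. Serve the test meal first and the spaghetti about four days afterwards. Your volunteers' usual diet also contains grams of gluten, so begin with more than a week gluten-free and require negative stools too. I would allow two weeks, although that interval is untested.

2. Collect every bowel movement, homogenise it and assay at least two aliquots. Test urine alongside to flag unplanned gluten, accepting that small amounts may escape it.

3. Calculate the time from each preceding exposure to each positive. Work with 0.5–3 days for the test meal and 0.5 to at least 8 days for gram amounts.

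4. Assign a source only when exactly one window fits. If a person's only positives after a meal fit two, enter "indeterminate, possible carryover", regardless of intervening negatives. Explain that the timing suits the new meal but late excretion remains possible.

5. Present the rate twice, with those people first as detected and then as undetected. If you keep your original schedule, state that it cannot isolate the test meal.

6. Include a group that receives only the earlier exposure, with identical sampling and the same negative-stool requirement. If a fraction c of them and q of the test group turn positive, estimate true detection as (q − c)/(1 − c). This assumes independence and applies only to the group.

The windows come from sparse evidence on encapsulated gluten, so that extra group also checks how long excretion lasts with real food.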